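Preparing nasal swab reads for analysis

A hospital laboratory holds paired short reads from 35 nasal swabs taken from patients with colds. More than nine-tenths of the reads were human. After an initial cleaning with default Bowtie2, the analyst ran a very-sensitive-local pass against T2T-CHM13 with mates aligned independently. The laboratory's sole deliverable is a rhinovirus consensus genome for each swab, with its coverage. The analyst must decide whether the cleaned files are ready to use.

Stringent host removal needs special attention when bacterial species are being counted. In host-rich samples it can reduce Sylph richness by around two-thirds, mainly through the disappearance of rare species, so such counts should be compared under default and sensitive filters. This laboratory, however, wants only viral consensus genomes. These settings typically remove very few viral reads and leave consensus coverage essentially unchanged. The analyst should therefore use the files as they stand, map them to a suitable rhinovirus reference, call the consensus, mask poorly covered positions, and report depth and breadth.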